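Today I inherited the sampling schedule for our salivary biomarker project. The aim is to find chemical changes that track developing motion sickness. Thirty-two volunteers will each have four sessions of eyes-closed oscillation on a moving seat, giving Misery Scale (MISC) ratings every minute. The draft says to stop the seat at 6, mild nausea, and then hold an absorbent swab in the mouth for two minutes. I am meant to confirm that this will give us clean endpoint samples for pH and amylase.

The draft assumes that someone with mild nausea will stay that way for two minutes. I cannot rely on that. MISC puts symptoms in order, but the passage from 6 to retching or vomiting can take under 30 seconds.

How often might that happen? Cases equal people multiplied by risk. Taking roughly a quarter over repeated visits, I get about eight of our 32 volunteers. For a single visit I would use 6–25%, with consent and cleaning based on the top figure. With strong motion, most people will reach 6 within an hour, so I cannot count on them staying below it.

The main decision is whether we can tolerate vomiting, and we cannot. Stomach acid would spoil the sample, and a swab in a retching person's mouth is a choking hazard. Stopping at 5 or higher is one option, but avoidance comes first here, so I will use 4 or higher. Volunteers will call out changes as they happen and drool into a tube instead. Our intended endpoint becomes symptoms before nausea, and consent will still mention vomiting.

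Someone will want longer runs for those whose scores look flat. I will refuse, because a plateau can break suddenly, and standard accumulation models level off by construction. I will fit MISC = a·t^b against time t for each person. A value of b above 1 flags acceleration and especially poor forecasts, while a lower value clears nobody.

We still get a sickness measure to compare with the chemistry. Final MISC divided by exposure time describes steady climbers. Fits reaching 3 can say something about susceptibility, though I would not trust fits ending at 2.

The evidence is slim, our volunteers may differ, and stopping at 4 is untested. I will pilot it, record through recovery, tally events by person and session, and lower the cutoff if necessary. Even twelve uneventful volunteers would leave a possible risk of about 3/12.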